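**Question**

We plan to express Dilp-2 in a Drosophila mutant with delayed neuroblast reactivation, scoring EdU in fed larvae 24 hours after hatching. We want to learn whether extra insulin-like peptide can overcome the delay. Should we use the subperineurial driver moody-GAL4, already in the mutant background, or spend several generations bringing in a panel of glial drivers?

**Best answer**

Relying on one supposedly subtype-specific tool can mislead, because unrecognised targets contribute effects that get assigned to the advertised one. Indeed, in brains of this age moody-GAL4 covers almost half the neuropil glia in addition to most subperineurial glia. Locating a gene's function with it means first counting what it labels.

But that mistake needs a conclusion about which cells are responsible, and you are asking whether a supplied peptide works. Neuropil glia may well make some of your Dilp-2. Rescue would mean the same whichever cells secreted it.

Use the moody-GAL4 stock you have, and compare reactivation with mutants carrying the driver alone or the UAS construct alone.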